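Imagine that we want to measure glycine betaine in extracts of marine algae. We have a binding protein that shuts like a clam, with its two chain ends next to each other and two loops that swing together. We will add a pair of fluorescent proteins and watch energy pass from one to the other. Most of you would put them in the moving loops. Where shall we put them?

We will try the ends as well, because the angle between fluorophores matters along with their separation. In the ADP-binding protein ParM, end fusions give a real, if modest, response, and more candidates in bacterial screens than loops closing by about 20 Å. One protein doesn't make a rule, but loops alone could cost us a sensor. So build both small libraries with the same fluorophores. Screen equal numbers of desalted lysates, with and without betaine, holding pH constant. Confirm the hits with purified protein, and take the better responder forward.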